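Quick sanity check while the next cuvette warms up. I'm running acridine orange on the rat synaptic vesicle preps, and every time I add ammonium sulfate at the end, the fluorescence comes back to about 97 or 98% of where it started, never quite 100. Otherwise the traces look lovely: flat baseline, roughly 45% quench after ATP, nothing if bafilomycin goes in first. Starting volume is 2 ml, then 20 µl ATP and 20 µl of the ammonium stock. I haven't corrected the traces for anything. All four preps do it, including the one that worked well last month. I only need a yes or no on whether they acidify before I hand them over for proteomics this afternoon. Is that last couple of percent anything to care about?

No, it's nothing to care about, and yes, all four preps acidify.

The missing couple of percent is what you'd expect from dilution. You add 40 µl to 2 ml, so the dye ends up at 2000/2040, or 98%, of its starting concentration. A return to 97 or 98% is therefore essentially complete recovery, and every prep does it because every cuvette gets the same additions.

A 45% quench that needs ATP, is prevented by bafilomycin and reverses with ammonium is just the evidence you want for a pH gradient made by the V-ATPase. If the traces go into a figure later, multiply the readings after ATP by 1.01 and those after ammonium by 1.02. There's nothing to rerun, so go ahead and hand them over this afternoon.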